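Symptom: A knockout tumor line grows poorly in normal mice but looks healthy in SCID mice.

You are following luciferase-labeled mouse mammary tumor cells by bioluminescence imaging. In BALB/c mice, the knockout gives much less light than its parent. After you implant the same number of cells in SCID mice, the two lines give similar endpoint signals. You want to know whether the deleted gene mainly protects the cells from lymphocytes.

Titrate the cell number in SCID mice before deciding. A permissive host may let a weak line catch up, possibly because growth approaches a ceiling. Pilot both lines at your usual number and at least one tenfold lower number. Look for a dose where the parent engrafts reliably, well above imaging background, and the lines separate. Confirm it in fresh mice, including a rescued knockout. A persistent gap shows a function independent of adaptive immunity. Report every dose, describing matching signals only as no difference detected at that dose.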